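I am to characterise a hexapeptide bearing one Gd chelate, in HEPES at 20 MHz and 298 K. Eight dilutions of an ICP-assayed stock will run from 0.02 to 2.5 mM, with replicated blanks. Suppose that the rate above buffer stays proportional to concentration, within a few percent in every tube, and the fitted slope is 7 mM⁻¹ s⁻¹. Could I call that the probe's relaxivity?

Salt and water in the peptide powder would spoil concentrations based on weight, but mine will rest on a Gd assay.

I would still be describing a whole series with one constant. When a fit is forbidden to let something vary, any real variation gets folded into the number it returns. Peptide chelates can invite this, since their r1 may double over this range, probably through self-association, leaving the slope above the dilute value.

That requires r1 to change between tubes, however. Proportionality in every tube means that excess rate divided by concentration is the same throughout, over two decades and down to the weakest sample. Those are the conditions under which a linear fit is valid. I would therefore keep the ordinary fit and report 7 mM⁻¹ s⁻¹, with its uncertainty, for this buffer, field, temperature and range.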